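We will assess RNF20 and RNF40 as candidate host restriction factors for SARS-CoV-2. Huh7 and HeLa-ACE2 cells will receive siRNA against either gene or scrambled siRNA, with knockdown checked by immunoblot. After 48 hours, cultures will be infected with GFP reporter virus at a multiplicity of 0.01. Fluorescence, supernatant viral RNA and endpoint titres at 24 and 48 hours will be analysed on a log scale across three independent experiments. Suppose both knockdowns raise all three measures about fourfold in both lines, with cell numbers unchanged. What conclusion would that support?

Let's follow the virus. At a multiplicity of 0.01, it enters a few cells, makes RNA and GFP, leaves as particles and spreads. GFP reports expression inside cells, supernatant RNA includes defective particles and material from dying cells, and the titre counts only infectious virus.

Could we be seeing altered reporter expression, RNA leakage or leftover inoculum? Any of these would have to raise infectious yield fourfold too. Reporter effects and leakage cannot do that, and the small inoculum is the same in every arm. With cell numbers unchanged, we have more productive infection, although a modest gain per cycle could compound to fourfold.

Now we follow the siRNA, which could also silence unintended transcripts. For that to explain everything, two different sequences would need similar accidental effects in both lines. That is unlikely when their intended targets are partners, and an siRNA-resistant rescue would confirm specificity.

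Finally, where does the partner protein go? RNF20 and RNF40 form one ubiquitin ligase and stabilise each other, so removing either will probably deplete both. We should blot for both in each knockdown. This limits our assigning separate roles, but matching phenotypes are just what we'd expect from an antiviral complex.

We can conclude that RNF20 and RNF40 limit SARS-CoV-2 multiplication in these two lines, supporting them as candidate restriction factors that most likely act together. The experiment leaves open which stage is affected and whether they act on the virus directly or through host gene regulation.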